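Asking for zero doesn't guarantee getting it, and the leftover may be enough to act on. Today's reading concerned software that alters people's vowels as they speak. Set to erase natural variability, it can still deliver about half, probably because tracking and filtering are imperfect. If speakers go on correcting their vowels, one might wrongly decide that hearing plays no part. The safeguard is to measure what the headphones actually deliver.

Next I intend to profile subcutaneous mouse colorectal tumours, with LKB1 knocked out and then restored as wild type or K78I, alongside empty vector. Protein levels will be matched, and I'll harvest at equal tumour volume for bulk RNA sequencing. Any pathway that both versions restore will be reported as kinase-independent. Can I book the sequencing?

I, too, would be inferring independence from a manipulation whose completeness I haven't measured. When a response needs only a small input, nearly off can look like fully on. My mutation is the software setting, substrate phosphorylation is the headphone output, and gene expression is the speech. The error would be to file catalytic pathways under scaffolding. I do have an option beyond measuring the shortfall, which is to change alleles.

K78I is reported to retain some 10% of wild-type activity. It leaves tumours growing like knockouts, yet brings back anti-PD-1 sensitivity and most of the expression programme, which probably have lower thresholds. Inactive D194A gives a knockout-like profile.

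So the booking waits until I've added D194A. I'll compare phospho-AMPK across all four lines, with wild-type lysate diluted into knockout lysate to 10% and below. Pathways restored by K78I but not D194A will be reported as apparently needing little activity.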